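Anyone tracing metabolism would expect less unlabelled sugar to mean better labelling. Yet fibroblasts given carbon-13 galactose reportedly incorporate less into lipids when glucose is lowered, probably because they run short of energy and raw materials for synthesis.

Dropping urea from fermentor medium seems equally harmless. Under oxygen limitation, however, it stunts a Corynebacterium mutant that makes little acid, possibly through lack of nitrogen or carbon dioxide. Both economies hide what the cells can do.

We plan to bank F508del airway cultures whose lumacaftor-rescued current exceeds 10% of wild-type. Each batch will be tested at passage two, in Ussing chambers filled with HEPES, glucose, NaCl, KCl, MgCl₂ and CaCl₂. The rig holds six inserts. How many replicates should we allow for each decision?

Replication cannot reveal a ceiling imposed by a sparse solution, because every replicate shares it. Our omission is phosphate, which probably supports channel opening instead of biosynthesis. We could confidently reject good batches.

Phosphate-free recording loses over half the rescued current while preserving wild-type, so fix the bath before choosing numbers.

1. Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both sides, reducing KCl by 4.9 mM.
2. Retain apical sodium, without which phosphate is ineffective.
3. Pilot corrected, vehicle and wild-type inserts in this solution.
4. Set replicate numbers from that pilot's variance and its distance from the cutoff.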